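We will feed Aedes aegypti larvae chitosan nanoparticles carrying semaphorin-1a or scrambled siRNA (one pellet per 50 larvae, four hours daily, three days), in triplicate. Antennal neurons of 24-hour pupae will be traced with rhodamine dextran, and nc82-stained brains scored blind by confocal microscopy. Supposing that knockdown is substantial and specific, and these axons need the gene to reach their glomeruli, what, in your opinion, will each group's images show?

The first consideration is what the delivery system does besides carrying RNA. Chitosan is a polycation that can bind gut surfaces, and feeding on gel pellets could reduce nutrition and slow growth. To spoil the baseline, these effects would have to misroute axons in a substantial share of control brains. That is unlikely, because exposure lasts only four hours daily, normal feeding can resume between doses, and chitosan is a generally well-tolerated relative of the chitin already lining the gut. Any modest larval delay is largely removed by timing collection from pupation, and both groups receive the same carrier.

The tracing and staining also deserve thought. Loading dextran injures the antenna, and detergent can wash out tracer unless it is a fixable form. These problems produce faint or incomplete fills in both groups, however, and would not redirect axons into the wrong territory. Fixation and mounting can shrink or flatten a lobe, but again do so regardless of siRNA sequence. The nc82 antibody is applied after fixation and marks synaptic neuropil independently of the fill, which helps distinguish failed labelling from altered anatomy.

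The scrambled group should therefore show essentially normal lobes for this stage, with rhodamine-labelled axons entering through the antennal nerve and ending in discrete, reproducibly placed developing glomeruli outlined by nc82. Only occasional irregularities are expected. The semaphorin-1a group should show clearly more targeting defects, with axons generally reaching the lobe region but stopping short, spreading diffusely or ending in inappropriate positions. Since incoming axons help organise glomeruli, nc82 will probably show poorly separated or misshapen glomeruli in affected brains. Severity should vary with individual uptake, with some brains appearing nearly normal, and the difference between groups can reasonably be attributed to the knockdown.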